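When does a control stop being a control? In mutant brain organoids, a light-activated enzyme making cAMP in the cytosol should be the inactive comparison for one in cilia. With prolonged illumination, both shift cell fate, possibly because production overwhelms the boundary.

Or take bacteria whose reporter is switched on by the activator BjaR. Make the activator in great excess and it works without its inducer, so the untreated control lights up. Both experiments lose contrast, the bacteria through generous supply and the organoids possibly for the same reason.

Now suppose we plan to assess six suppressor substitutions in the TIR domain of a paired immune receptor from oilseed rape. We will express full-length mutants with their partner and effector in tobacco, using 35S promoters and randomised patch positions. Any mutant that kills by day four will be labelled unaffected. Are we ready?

We too want contrast from an abundant protein. Ours is between healthy and damaged receptors, and both might kill, giving false labels of "unaffected". That happens with Arabidopsis RPS4, whether through overexpression or the intact complex's different signalling. For our receptor, it is a suspicion.

RPS4 also suggests a check that those analogies cannot: test the domain alone. First find a wild-type TIR fragment that reliably kills, since without one this check cannot work. Build all six changes into both formats, include wild-type fragment and GFP controls, and blot before collapse. Count reproducibly reduced death in either format, with normal accumulation, as impairment, and check disagreements genetically.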